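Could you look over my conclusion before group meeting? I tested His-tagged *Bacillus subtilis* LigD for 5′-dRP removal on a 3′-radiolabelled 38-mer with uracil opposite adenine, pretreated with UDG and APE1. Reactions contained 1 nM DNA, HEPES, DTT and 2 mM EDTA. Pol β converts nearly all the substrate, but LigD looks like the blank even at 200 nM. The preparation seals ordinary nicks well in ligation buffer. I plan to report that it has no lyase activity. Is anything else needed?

Hold that conclusion, because active LigD would also look blank in your buffer. UDG and APE1 leave a one-nucleotide gap. Pol β removes dRP there directly, whereas your enzyme needs the gap filled first. Although the lyase chemistry requires no metal, leaving out metal and nucleotide prevents that insertion.

1. Let LigD fill your present substrate. Remove the EDTA, add about 0.6 mM MnCl₂, and set up tubes with no nucleotide, 10 µM dTTP or 10 µM UTP. This is the change that matters most. Expect roughly half or more of the dRP to go with the correct nucleotide, with UTP favouring sealing. Free ddTTP is a poor substitute because it is inserted inefficiently.

2. Bypass synthesis with a second substrate. Cover the whole template with two adjacent oligos, giving the downstream one a 3′ label and an extra, unpaired, 5′-phosphorylated deoxyuridine. Treat with UDG only. Test without nucleotides, both with and without manganese. Release should occur in both, and metal should improve it and allow ligation.

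3. Keep your DNA at 1 nM and use about 60 nM LigD for 30 minutes at 30°C. Reduce on ice with 100 mM fresh NaBH₄, then run a 20% urea gel.

4. Add together the 5′-phosphate, adenylated and ligated bands, and divide by that total plus remaining dRP. Your ligase may already be adenylated, so these can all appear without ATP. Use matched blanks to correct for spontaneous loss and uncut 38-mer.

5. Treat the sealed product with alkali. Repaired DNA survives, while DNA joined directly onto dRP breaks.

6. Trap the adduct with borohydride on the filled substrate, using LigD before and after tag removal. A shift distinguishes it from a contaminant. A ligase-dead mutant cannot settle this, since it may retain lyase activity.

The filling requirement rests on endpoint gels, so present any structural explanation as an inference.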